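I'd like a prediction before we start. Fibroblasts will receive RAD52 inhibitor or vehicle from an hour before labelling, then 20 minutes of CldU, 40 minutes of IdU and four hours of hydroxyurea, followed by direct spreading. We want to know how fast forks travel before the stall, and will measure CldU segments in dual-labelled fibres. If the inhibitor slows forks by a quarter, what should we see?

Your design invites one doubt, since a fibre can look complete with a strand missing. After stalling and RAD52 inhibition, MRE11 appears to remove one labelled strand of the reversed arm while the other goes on staining. Anyone asking about fork protection would need S1 nuclease to expose that loss.

It may well happen in your dishes, but you're asking how much DNA was made earlier, and a surviving strand records that distance faithfully. Degradation also works backwards from the newest DNA, so a fibre that retains IdU still shows its full CldU length.

Spread directly, as planned. Expect CldU segments about three quarters as long as in vehicle, and convert them to kilobases and divide by 20 minutes to get the speed.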